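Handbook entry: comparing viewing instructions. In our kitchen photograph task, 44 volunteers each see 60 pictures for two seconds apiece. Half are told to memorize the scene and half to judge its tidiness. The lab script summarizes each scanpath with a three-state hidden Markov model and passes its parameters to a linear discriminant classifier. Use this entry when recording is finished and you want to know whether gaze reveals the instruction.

1. List at least ten random seeds in advance, and refit every model under each, with consistent state number and ordering. Initialization can decide significance even after averaging over 60 pictures. A permutation test on one run cannot expose this, because it holds the fits fixed.

2. Start with only the first principal component, adding others by nested cross-validation. Forty-four scanpaths support few features.

3. Cross-validate each picture under each seed. Learn scaling, components and classifier from training data only, and never scale the groups separately, since that leaks labels.

4. Shuffle instructions among volunteers about 2,000 times, repeating step 3. Shuffled accuracy should average near 50%. Much higher values call for a search for leakage.

5. Calculate each seed's p = (1 + b)/(1 + B), where b of B shuffles reach the observed mean accuracy.

6. Report every seed's mean, median, empirical chance level and p-value, because picking the best rewards luck. Call mixed significance fragile. Agreement shows computational stability, but replication needs new data.

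7. Compare fixation counts and durations too, as they can detect effects the classifier misses.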